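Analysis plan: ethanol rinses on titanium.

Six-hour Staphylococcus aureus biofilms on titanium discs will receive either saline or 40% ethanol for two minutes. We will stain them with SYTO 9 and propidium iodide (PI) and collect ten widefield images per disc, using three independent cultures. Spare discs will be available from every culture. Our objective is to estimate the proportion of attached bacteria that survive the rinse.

Green fractions will be reported as ceilings on survival and red fractions as floors on damage, unless extracellular PI staining is substantial. PI does not displace SYTO 9 from the cell perimeter, so damaged cells apparently emptied of nucleic acids remain as green rings, which look live in widefield images.

Because findings vary between laboratories, we will check for rings on treated, untreated and killed discs by structured illumination microscopy. The intact fraction will be PI-negative cells with green interiors divided by all cells, including rings. Colony counts will support survival claims.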